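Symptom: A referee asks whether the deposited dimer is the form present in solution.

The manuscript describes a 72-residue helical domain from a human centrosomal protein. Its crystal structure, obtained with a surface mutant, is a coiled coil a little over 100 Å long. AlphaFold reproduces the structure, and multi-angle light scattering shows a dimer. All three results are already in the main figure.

Cause: None of those results measures dimensions in solution. A compact bundle of two hairpins has an identical mass, and near-equal packing energies allow prediction and crystallisation to err together.

Fix: Compare wild-type and mutant masses through a tenfold concentration series. Choose conditions with one dominant species and run size-exclusion-coupled small-angle X-ray scattering on the wild type.

Above all, report both length and width. Use the upper limit of the distance distribution, P(r), for length. For width, find the slope of the linear part of ln[qI(q)] versus q², which equals −Rc²/2, staying below a qRc of about 1.3. A length near 110 Å with a cross-sectional radius, Rc, of 8–9 Å backs the deposited model. Something near 55 Å with 10–14 Å points to each chain supplying two of four helices.

Confirm by fitting both architectures, with missing residues restored, to all the scattering data. A compact result need not invalidate the crystal contacts, which can survive within another fold. If you cannot obtain shape data, claim only that the prediction resembles the crystal and state that the solution architecture remains untested.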